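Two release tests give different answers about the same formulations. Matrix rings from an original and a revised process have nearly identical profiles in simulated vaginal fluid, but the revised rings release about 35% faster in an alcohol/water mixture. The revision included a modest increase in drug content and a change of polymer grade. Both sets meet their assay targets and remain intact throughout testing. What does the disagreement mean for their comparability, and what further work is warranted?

Comparability has not yet been shown. Most likely the rings really differ and the simulated vaginal fluid hides it, because release of a poorly soluble drug is limited by the medium. Alternatively, alcohol may swell the new polymer grade more, creating a difference that would not occur in use. Neither assay compliance nor intact rings settles this, and neither medium can be assumed to predict performance in vivo.

Loading alone is unlikely to explain the result. For dispersed drug, matrix release scales roughly with the square root of loading, so 10% more drug gives about 5% faster release, and 35% would require about 80% more. For fully dissolved drug, release is roughly proportional to loading. The polymer grade, or a process effect on the drug's physical state, is therefore the main suspect.

Start by measuring solubility in both media and comparing it with your sample concentrations. Anything above about a third of saturation makes the aqueous agreement weak evidence that the matrices match. Measure ring swelling in both media, then test six to twelve rings per process in an aqueous surfactant medium that provides sink conditions with little swelling. Compare slopes of cumulative milligrams against the square root of time, since percentage release obscures the loading change.

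If the gap disappears and the grades swell differently in alcohol, a solvent effect is likely, provided the surfactant method can detect a deliberately altered batch. If it persists, make both grades at both loadings to separate the effects. Check drug form and polymer crystallinity or cure, and include several batches, ideally three per process, to establish normal variation.

A demonstrated solvent artefact supports comparability, with a justified method change if needed. A real matrix difference calls for either adjusting the formulation to match or running a comparative pharmacokinetic study with residual drug analysis. Exposure may still prove equivalent, because a poorly soluble drug may saturate the small volume of vaginal fluid and cap release from both rings. Your overlapping aqueous curves hint at this, but a closed vessel can saturate when the body does not. Check whether worn rings of both types lose similar milligrams, far below their sink release, while retaining most of their drug. Establish equivalent exposure before widening any specification, and keep a sink test for batch control.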